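To measure the sodium leak that neurons gain in low calcium and magnesium, people record how much current gadolinium removes. I read that it probably removes an opposing current too, so the leak looks too small at rest. Any subtraction can shrink like this when the blocker has two actions that pull against each other.

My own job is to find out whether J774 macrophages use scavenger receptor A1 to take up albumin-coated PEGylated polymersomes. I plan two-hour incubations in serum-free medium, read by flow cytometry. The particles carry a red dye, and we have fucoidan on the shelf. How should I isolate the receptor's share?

Fucoidan would be my gadolinium, and fluorescence my net current. In serum-free RAW 264.7 cells, saturating fucoidan raises uptake of bare polymersomes across surface chemistries, for unknown reasons. I can only suspect this in J774, but it could cancel the blockade and make me dismiss the receptor.

Electrophysiologists can move to a cleaner voltage. Moving to a low dose may simply lose my blockade, so I must measure the enhancement. I'll titrate fucoidan up to 2.5 mg/mL, pretreating washed cells for 30 minutes, with both bare and coated particles. After subtracting cell-only background, I'll compare their fucoidan-to-vehicle ratios. If bare uptake rises while coated uptake stays flat, I'll suspect hidden blockade and test it by knockdown.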